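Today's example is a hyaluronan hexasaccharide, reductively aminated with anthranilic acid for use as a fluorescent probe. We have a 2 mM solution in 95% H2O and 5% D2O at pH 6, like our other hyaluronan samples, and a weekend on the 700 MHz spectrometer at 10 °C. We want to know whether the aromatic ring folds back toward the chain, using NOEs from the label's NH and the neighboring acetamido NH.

Before you spend that weekend, titrate the sample up to about pH 10, taking 1D spectra at 10 °C with small steps beyond 8.5. Expect the best conditions near 9.4, although that figure comes only from the tetrasaccharide. Textbook rates would stop you around 8, predicting no amide above 9. Yet the aniline NH apparently keeps exchanging in mild alkali, while this amide remains usable. Run the NOESY wherever the poorer peak looks best. Finally, check proton and carbon shifts against pH 6, since substantial changes mean your fold might exist only in base.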